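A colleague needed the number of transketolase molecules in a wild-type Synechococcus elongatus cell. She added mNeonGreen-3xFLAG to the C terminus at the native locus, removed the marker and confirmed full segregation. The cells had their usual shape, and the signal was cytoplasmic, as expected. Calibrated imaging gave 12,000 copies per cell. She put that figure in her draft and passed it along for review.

Counts like this come from dividing an engineered cell's fluorescence by the brightness of one fluorophore, so they describe the engineered cell. In S. elongatus, this tag tends to cut a protein's abundance roughly in half, even after scarless editing. She should divide by the tagged-to-wild-type ratio, provisionally 0.5, and report about 24,000 copies. Support for that factor is limited, and some proteins may lose nothing. For a firm figure, she should measure the ratio by mass spectrometry of matched tagged and wild-type lysates.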